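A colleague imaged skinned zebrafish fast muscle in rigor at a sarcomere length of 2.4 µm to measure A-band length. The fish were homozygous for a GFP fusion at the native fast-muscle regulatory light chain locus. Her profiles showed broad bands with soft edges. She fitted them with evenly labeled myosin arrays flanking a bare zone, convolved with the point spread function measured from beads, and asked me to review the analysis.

Her model is appropriate. Extra label outside filament overlap is a concern when subunits are partially exchanged into rigor muscle, probably because the crowded lattice hinders entry. Even then, findings vary between labs and need a local check. Here the light chain is genetically encoded and was incorporated in the living fish, so no label had to enter a rigor lattice. Optical blur is enough to explain soft edges. She should keep the uniform model, inspect the residuals as usual, and report the fitted length with its uncertainty.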